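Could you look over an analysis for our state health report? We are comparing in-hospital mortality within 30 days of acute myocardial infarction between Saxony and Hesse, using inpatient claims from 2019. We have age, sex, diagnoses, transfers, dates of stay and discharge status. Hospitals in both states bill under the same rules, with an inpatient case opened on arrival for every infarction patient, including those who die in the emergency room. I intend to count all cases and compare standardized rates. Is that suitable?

Keep all the cases and standardize both states to one age and sex distribution, as you intended. Within each age and sex group, divide in-hospital deaths within 30 days by inpatient cases. Weight each rate by that group's share of the pooled cases, sum the weighted rates, and report the ratio between states with a confidence interval.

Comparisons like this go wrong when one system bills deaths shortly after arrival as inpatient stays and another bills them as outpatient visits. The second system then loses deaths from its inpatient file and looks better. Your hospitals all open an inpatient case on arrival, so those deaths are counted on both sides. There are no emergency deaths to restore, and dropping same-day stays would only discard deaths that may reflect early care.

Apply a single transfer rule to both states, and repeat the comparison within ST-elevation infarction in case their mix of patients differs. Describe any gap as a difference in hospital mortality, since severity, length of stay and deaths before reaching hospital can contribute alongside care quality.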